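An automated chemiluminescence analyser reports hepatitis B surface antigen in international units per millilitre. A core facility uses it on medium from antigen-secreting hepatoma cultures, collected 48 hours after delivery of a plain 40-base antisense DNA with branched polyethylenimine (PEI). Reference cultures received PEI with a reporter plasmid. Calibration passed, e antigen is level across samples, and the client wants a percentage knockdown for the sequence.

Cells given short DNA in branched PEI can release about half as much surface antigen whatever the sequence, while e antigen holds steady. The analyser faithfully records this loss, which plasmid complexes do not cause.

Assuming multiplying effects, the antisense reading is T = reference × complex effect × sequence effect. An irrelevant 40-mer with identical chemistry, strandedness, dose and PEI ratio gives C = reference × complex effect. Division cancels the shared terms, so request that sample and report 1 − T/C. The complex effect is not widely characterised, so also request a repeat using another reagent.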